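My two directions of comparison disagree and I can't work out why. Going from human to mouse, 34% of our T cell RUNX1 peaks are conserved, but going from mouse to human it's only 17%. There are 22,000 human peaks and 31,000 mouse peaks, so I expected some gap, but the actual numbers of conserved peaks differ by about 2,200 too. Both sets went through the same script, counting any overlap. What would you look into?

I'd look first at peak widths and many-to-one overlaps. You have about 7,480 conserved human peaks and 5,270 conserved mouse peaks. Unequal totals explain different percentages, but one-to-one matches would give equal counts, so either some peaks are sharing partners or matches are being lost in one direction.

1. The peaks may be divided differently. If one broad mouse peak covers several narrow human ones, it counts several times in one direction and once in the other. An average of 1.4 human peaks per mouse partner would explain everything. Compare widths and check for repeated coordinates, since MACS2 with --call-summits writes a row per summit. Recall both sets identically and use 200 bp windows around the summits.

2. Mouse peaks may be failing to map. Wider intervals fail more often, especially at liftOver's default minMatch of 0.95, and the two chain files aren't exact inverses. Use the same window size, a minMatch of about 0.1 to 0.5 and reciprocal best chains, confirming that they match your assemblies.

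3. The script may count overlaps instead of peaks. Using bedtools intersect without -u, or liftOver with -multiple, can produce several rows per peak. Count unique original IDs.

The quickest way to separate these is to export the human and mouse ID pairs from each direction and count the distinct IDs on each side. If the 7,480 human peaks hit only about 5,300 mouse peaks, it's the first cause. If they hit about 7,400, follow the missing mouse partners through the reverse run, where they'll probably be unmapped or placed elsewhere. If the unique human count falls well below 7,480, it's the third.

Should a gap remain, keep only peaks that map back to their starting position, merge both sets in one genome, and classify each merged region as shared or single-species. That gives one shared count. Report it against both all regions and mappable regions for each species, and expect the two percentages still to differ.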